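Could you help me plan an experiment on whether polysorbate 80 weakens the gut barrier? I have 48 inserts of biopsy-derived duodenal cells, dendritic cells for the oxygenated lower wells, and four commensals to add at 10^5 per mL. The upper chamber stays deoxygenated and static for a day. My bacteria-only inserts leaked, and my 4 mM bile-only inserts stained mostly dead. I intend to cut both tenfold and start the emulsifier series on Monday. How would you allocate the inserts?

Spend half on finding your baseline before cutting anything. Bile and commensals can cancel each other's damage, so your original amounts may work together, whereas diluted bile could allow overgrowth that obscures any emulsifier effect. The evidence is sparse, so test your own cells.

In your full hypoxic setup, run triplicates at 0, 2, 4 and 8 mM, with and without the original inoculum. Choose the inoculated dose nearest 4 mM whose viability and leakage match sterile, bile-free inserts within replicate variation, even if either ingredient fails alone. Use the remaining 24 for polysorbate and vehicle at that dose.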